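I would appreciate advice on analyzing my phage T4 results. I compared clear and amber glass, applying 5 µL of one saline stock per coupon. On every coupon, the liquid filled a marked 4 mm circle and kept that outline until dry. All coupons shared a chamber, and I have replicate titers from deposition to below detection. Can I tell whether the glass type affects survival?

Yes, you can compare them directly. Identical drops mislead when they spread differently, because virus packed into a smaller wetted area stays infectious longer. Your liquid covered the same circle on both glasses with the same dose, so surface density already matches.

Fit log titer against log time for each glass, leaving out time zero and allowing curvature. Estimate when each fit reaches the same detection limit, and report those times and their difference with confidence intervals. A clear difference supports an effect of glass type under your chamber conditions.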